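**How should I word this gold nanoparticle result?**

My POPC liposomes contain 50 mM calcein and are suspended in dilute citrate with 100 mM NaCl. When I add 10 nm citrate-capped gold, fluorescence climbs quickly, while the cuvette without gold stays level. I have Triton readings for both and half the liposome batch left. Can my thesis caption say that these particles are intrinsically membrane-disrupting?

**Best answer**

Comparing gold against a saline blank is standard, but it cannot detect that leakage needs gold and salt together. Particles like yours can release dye in 100 mM NaCl, yet bind and bend the membrane with negligible leakage in low salt. Your blank only shows that salt is insufficient by itself.

Exchange some remaining liposomes into buffered sucrose. Give the sucrose and saline media identical buffer and pH, and match both to the measured osmolarity of your loading solution. Run each with and without gold at one particle-to-lipid ratio, then lyse with Triton. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), using each medium's own blank. To exclude protection by sucrose, also try buffer with neither osmolyte, alongside a blank for osmotic leakage.

If release occurs only in NaCl, write "salt-dependent leakage", which still matters physiologically. If it also occurs in sucrose, added salt is not required. Until then, name the saline buffer in your caption and drop "intrinsically". Leave out the mechanism, which remains unproven.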